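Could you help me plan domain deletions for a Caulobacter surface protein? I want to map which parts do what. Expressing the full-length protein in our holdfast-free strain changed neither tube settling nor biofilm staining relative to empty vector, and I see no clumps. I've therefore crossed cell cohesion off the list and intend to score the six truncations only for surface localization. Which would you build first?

Check the full-length protein again before building any. Your assays can miss cohesion that appears only after cells are packed together.

Pellet density-matched expressing and control cultures in identical tubes. Leave each pellet whole beneath its supernatant, since breaking it up loses the information. Roll both at 33 rpm, sampling OD600 near the surface over two hours, and compare curve areas across three independent repeats. If your strain clouds the liquid more slowly, despite equal total OD after final resuspension, design the deletions to map that resistance to dispersal.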